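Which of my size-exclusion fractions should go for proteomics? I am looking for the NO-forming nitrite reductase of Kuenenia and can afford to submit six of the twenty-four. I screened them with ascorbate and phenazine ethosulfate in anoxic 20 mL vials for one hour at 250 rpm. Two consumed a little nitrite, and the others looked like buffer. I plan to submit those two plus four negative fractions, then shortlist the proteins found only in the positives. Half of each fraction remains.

Rescreen before submitting, because your negatives may contain weak activity. Although shaking ought to help NO escape, it has been found to suppress this assay, and one hour allows little depletion. You could end up excluding the right protein.

Put 50 µL of each fraction into a 0.3 mL reaction, keep the large vials, and let them stand for up to four hours alongside blanks. Select fractions from that activity profile. Support for the shaking effect is limited, so assay one positive fraction both ways, and resume agitation only if it proves better.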